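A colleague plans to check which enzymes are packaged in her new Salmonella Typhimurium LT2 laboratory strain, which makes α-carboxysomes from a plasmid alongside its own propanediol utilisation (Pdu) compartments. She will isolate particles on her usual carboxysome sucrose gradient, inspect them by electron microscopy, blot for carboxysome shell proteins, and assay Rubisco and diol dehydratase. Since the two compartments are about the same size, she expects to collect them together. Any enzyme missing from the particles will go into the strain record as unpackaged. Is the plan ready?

The plan needs a second purification. In LT2 making both compartments, the carboxysome procedure yields Rubisco activity with no detectable diol dehydratase activity, while the Pdu procedure yields the reverse. She would record diol dehydratase as unpackaged simply because of the protocol she chose. Her quality checks would give no warning, since both preparations contain carboxysome shell proteins and intact polyhedra roughly 120–130 nm across.

She should revise the work as follows.

1. Divide one culture before lysis, as a precaution to match the starting material. Leave both standard protocols unchanged, because a shared lysis or blended procedure is not established to recover both populations.

2. For the carboxysome preparation, sonicate one portion in Tris, EDTA, magnesium and bicarbonate buffer with 10% CelLytic B. Clarify at 12,000 × g and pellet at 47,000 × g. Resuspend, spin through 10–50% sucrose at 105,000 × g for 30 minutes, and collect the 40% fraction.

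3. For the Pdu preparation, lyse the other portion for 50 minutes at room temperature in Tris, KCl, magnesium and propanediol buffer mixed 2:3 with B-PER II, with lysozyme and DNase I. Clarify at 12,000 × g and pellet at 20,000 × g for 20 minutes. Wash, resuspend and clarify again.

4. Assay Rubisco and diol dehydratase in both preparations, using equal protein. If diol dehydratase activity appears mainly in the Pdu preparation, that shows what her gradient alone under-reports.

The enzymes probably occupy largely separate particles, with each procedure selecting one population, although each procedure might instead damage the other compartment. Running both recovers both activities in either case. The record should not claim perfect separation, however, because the enzymes occasionally colocalise in cells and particles holding both may exist.

Approve the plan once the Pdu preparation is added, and have her write the strain record from all four measurements.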